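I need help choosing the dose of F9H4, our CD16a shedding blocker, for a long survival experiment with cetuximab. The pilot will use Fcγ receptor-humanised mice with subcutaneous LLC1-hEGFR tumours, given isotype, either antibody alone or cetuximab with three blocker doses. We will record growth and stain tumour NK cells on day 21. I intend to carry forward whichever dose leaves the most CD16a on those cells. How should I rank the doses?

The CD16a you stain is the net result of synthesis, internalisation, cleavage and which cells occupy the tissue. In this model, F9H4 plus cetuximab lowers it on tumour NK cells while inhibiting growth, although F9H4 prevents cetuximab-induced loss on blood NK cells. Ranking by tumour staining could therefore favour a dose that does too little.

Add blood on day 21, and stain both tissues with a CD16 clone that does not compete with F9H4. Calculate the percentage of NK cells that are positive. Confirm that cetuximab alone clearly lowers the blood value relative to isotype, then calculate this for each dose:

Fraction rescued = (combination − cetuximab alone) / (isotype − cetuximab alone).

A value near one means that the blood loss is prevented. This indicates systemic activity, but it neither proves that cleavage has stopped nor shows that the dose saturates receptors inside the tumour. For that reason, blood should not choose the dose by itself.

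Shortlist the doses that rescue blood NK cells, and carry forward the one that best controls tumour growth.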